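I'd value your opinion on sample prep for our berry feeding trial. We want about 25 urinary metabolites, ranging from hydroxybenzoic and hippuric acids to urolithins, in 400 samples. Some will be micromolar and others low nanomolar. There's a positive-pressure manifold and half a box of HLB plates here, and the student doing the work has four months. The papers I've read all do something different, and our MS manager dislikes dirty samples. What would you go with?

I'd go with dilute-and-shoot after filtration, keeping the HLB plates for any low-level compounds that prove to need them. Your analytes span too wide a polarity range for one SPE method to recover them all well, and concentrating the urine would only push hippuric acid further into saturation.

Mix 50 µL urine with 200 µL of 0.1% formic acid containing internal standards and about 10% methanol, centrifuge, and pass through a 0.2 µm filter plate on your manifold. Check that the filter doesn't retain urolithins. Inject 2 to 5 µL onto an aqueous-compatible C18, then run a second dilution, around 200-fold or more, for hippuric acid and other abundant compounds. A guard column, diverting the initial salts to waste and a strong wash each run should reassure your MS manager.

Decide early about conjugates, which explain much of the disagreement between papers. Urolithins and many phenolic acids are excreted mainly as glucuronides and sulfates. Measure them intact if you can buy the standards. Otherwise, hydrolyse with glucuronidase/sulfatase at pH 5 and 37 °C overnight, precipitate the enzyme with methanol, dilute and report totals. Include enzyme blanks, since snail preparations can contain phenolics.

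Spend the first fortnight testing six to ten urines, including baseline samples, for sensitivity and suppression. If important compounds are missed, load 0.5 mL acidified urine onto 30 mg HLB, wash with acidified water, elute with methanol and reconstitute in 100 µL. Keep to methanol here, as ethyl acetate can recover some phenolic acids very poorly from HLB. Check each compound by spiking before and after extraction, and try another sorbent if losses are large. You'd need five or six plates with QCs, so count your stock. Liquid-liquid extraction with ethyl acetate also works well for hydrolysed samples, but takes more handling.

Allow six weeks in total for development and validation, four for samples and the rest for integration and repeats. Keep each participant's samples on one plate in random order, inject a pooled QC every ten samples, and measure specific gravity or creatinine for spot urines. Order the standards now, as they are the likeliest delay.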